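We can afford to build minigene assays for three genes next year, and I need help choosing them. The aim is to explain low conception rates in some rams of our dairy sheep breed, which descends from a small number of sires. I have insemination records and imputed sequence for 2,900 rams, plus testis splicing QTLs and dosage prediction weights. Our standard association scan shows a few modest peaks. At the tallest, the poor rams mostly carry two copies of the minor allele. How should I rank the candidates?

Redo the association before choosing, since additive coding can leave recessively acting genes off your list. Test each homozygote against the other two genotypes in your mixed model, retain the smaller P value per variant, and orient effects to the alternate allele. Wherever this strengthens peaks, feed the unfiltered recessive statistics into S-PrediXcan and coloc.abf. Keep your dosage weights, which can tag the same haplotype even when only homozygotes lose fertility. Because this approximation can overstate significance, inspect inflation outside peaks, and spend your assays only on Bonferroni-significant genes with PP.H4 above 0.8.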